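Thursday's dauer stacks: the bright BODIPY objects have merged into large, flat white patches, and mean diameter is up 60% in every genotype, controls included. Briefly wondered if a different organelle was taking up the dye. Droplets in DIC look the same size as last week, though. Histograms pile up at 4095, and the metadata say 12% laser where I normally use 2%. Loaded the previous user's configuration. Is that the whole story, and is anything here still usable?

Yes, saturation almost certainly explains it. I used six times my usual laser power, and 4095 is the 12-bit ceiling, so the peaks clipped flat while the blur around each droplet rose above threshold and joined its neighbours. With controls equally affected and DIC unchanged, I have no reason to invoke another organelle.

What I can keep:

1. The DIC images are fine, and I can measure clearly resolved droplets from them, after checking pixel size in case the zoom changed too.
2. The fluorescence still shows which animals labelled and roughly where.
3. Fluorescence intensities, diameters, volumes and counts are out, even between genotypes, because brighter strains clip more. Rescaling or raising the threshold won't recover the missing values, and keeping only unsaturated droplets would favour small, dim ones.

For the repeat:

1. I'll reload my configuration from one of last week's files and check gain, offset, pinhole, dwell time, zoom, z-step and emission window, since more than the laser may have changed.
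2. I'll image one fresh dauer at 2%, then at 12%. If the patches appear only at 12%, that settles it. If it also clips at 2% with my settings restored, I'll check the dye dilution and lower the exposure.
3. Using the range indicator on the brightest genotype, I'll aim for peaks around 3000, then hold those settings for every strain.
4. I'll use animals that haven't been imaged, since Thursday's may have bleached. Spare dauers from the same plates will do for the test, but they consume fat as they age, so comparison with last week needs a fresh batch at the matching age.

Control diameters should return to last week's values with the same segmentation. I'll mark Thursday's stacks as saturated, save a named preset, and have the analysis script flag pixels at 4095, so that next time I catch this on the first stack.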